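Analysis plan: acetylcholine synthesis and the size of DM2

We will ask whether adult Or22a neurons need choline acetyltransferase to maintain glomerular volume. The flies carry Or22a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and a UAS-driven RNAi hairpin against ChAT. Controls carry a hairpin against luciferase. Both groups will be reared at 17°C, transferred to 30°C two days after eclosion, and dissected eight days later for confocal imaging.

The eight days at 30°C will stand. A long, warm induction in young adults is a concern when the effector is tetanus toxin light chain, which can itself damage axons and so alter the labeled volume. That case calls for older flies and a cooler, briefer shift. These flies express a hairpin and no toxin, so weakening induction would only risk a poorer knockdown. We will verify ChAT depletion, segment DM2 blind to genotype, and compare raw volumes with the luciferase controls, using one value per fly.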